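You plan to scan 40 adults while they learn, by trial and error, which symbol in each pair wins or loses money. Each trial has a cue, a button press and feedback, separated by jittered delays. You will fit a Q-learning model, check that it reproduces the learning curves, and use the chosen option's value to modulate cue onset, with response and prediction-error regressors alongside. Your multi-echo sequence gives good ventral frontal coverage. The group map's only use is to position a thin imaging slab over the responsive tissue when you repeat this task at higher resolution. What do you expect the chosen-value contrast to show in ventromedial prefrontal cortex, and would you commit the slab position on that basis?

Your task makes chosen value vary in two useful ways. It changes as people learn, and it differs between options that tend to win and those that tend to lose. Ventromedial prefrontal cortex generally responds more when the expected outcome is better, so the natural prediction is a positive effect there. Forty adults is a reasonable sample for locating it.

Signal loss near the sinuses would ordinarily worry me, but you have good coverage. Value and prediction error are mathematically related, yet the jittered delays and separate regressors should let you distinguish cue from feedback. An imperfect learning rate is also tolerable, because nearby rates produce very similar value traces, and you are checking the model against behaviour.

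Now picture the slab placed on a convincing cluster that later proves to have little to do with value. The likeliest reason is that high-value choices are also easier, faster and more confident. This region tends to be less suppressed during easy decisions, so part of the contrast could reflect ease. That is quite plausible, and a simple button-press regressor would not remove it.

But ask whether it would put the slab in the wrong place. You are repeating the same task, so the same mixture of value and ease should engage the same tissue. The ambiguity would limit a claim about what the region computes, but your map only has to say where it responds. The exact peak will shift between samples and individuals, although a slab centred on a broad cluster should tolerate that better than one centred on a single voxel.

I expect a positive chosen-value cluster along the ventral medial wall, in front of and below the genu of the corpus callosum, and I would commit the slab on that basis. Centre it on the body of the cluster, and transfer that position to each participant's own anatomical scan. I am confident about the sign and general location, and less so about the precise peak.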